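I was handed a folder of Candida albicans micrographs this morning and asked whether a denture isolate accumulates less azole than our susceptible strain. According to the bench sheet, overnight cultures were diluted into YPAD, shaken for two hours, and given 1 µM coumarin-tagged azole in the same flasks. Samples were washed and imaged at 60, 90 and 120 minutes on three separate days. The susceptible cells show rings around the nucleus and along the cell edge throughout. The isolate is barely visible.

A rushed report could dismiss the dim isolate as a staining failure and throw away a real difference. That failure is a concern when this kind of probe is loaded in PBS, as rhodamine would be, since even susceptible cells can then stay blank with glucose present. These cells, however, met the probe while growing in YPAD. The control from each day also shows the expected endoplasmic reticulum pattern, so loading worked.

Could drug action have created the contrast? I would worry about that after a long exposure, when the azole may damage membranes and let more of itself in. Here the dose is low and the difference is already present at one hour.

I can therefore analyze the folder as it stands. For every image, I will subtract mean background from mean cell intensity, then average across the three days for each strain and time. If the numbers agree with what I see, I will report lower probe accumulation in the isolate. Claims about pumps or resistance would need their own efflux and susceptibility assays.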